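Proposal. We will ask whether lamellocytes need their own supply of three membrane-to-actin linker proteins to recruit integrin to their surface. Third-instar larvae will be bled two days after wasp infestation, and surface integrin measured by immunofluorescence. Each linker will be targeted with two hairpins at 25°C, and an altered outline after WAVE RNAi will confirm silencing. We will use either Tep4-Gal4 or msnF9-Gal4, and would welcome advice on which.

Review. The two options differ in when they start, and the cells under study are only briefly in the making. In any such knockdown, the outcome depends on how much protein was present beforehand and how long it has had to turn over. A perfectly appropriate cell marker can thus be a poor tool for depletion.

Here msnF9-Gal4 becomes active only during differentiation. Linkers made earlier would probably persist to some degree, and normal integrin staining could be misread as showing that they aren't needed. I regard this as a risk, since the effect of timing hasn't been tested separately.

I recommend Tep4-Gal4. It is easily mistaken for a progenitor-only line, but is active in lamellocytes as well, more strongly than the other marker driver, atilla-Gal4. It also spares plasmatocytes, which suits your question about the cell's own supply and provides an internal staining control for each linker. If lamellocyte numbers drop, retest with msnF9-Gal4.

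Please also replace the WAVE control. Lamellocytes keep a normal outline after WAVE or Arp2/3 knockdown, so you could reject a working system. Use frl, Rac2 or Cdc42 RNAi, and confirm stellate cells before measuring integrin.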